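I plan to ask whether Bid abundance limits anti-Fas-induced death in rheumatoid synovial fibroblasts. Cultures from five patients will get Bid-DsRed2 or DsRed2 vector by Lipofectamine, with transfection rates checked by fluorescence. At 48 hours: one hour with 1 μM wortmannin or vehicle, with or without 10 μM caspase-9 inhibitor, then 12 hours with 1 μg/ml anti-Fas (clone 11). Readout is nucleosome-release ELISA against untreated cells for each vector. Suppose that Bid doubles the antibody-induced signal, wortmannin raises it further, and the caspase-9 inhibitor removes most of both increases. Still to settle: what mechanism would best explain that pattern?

The stimulus is an agonist antibody, which need not cluster Fas as effectively as membrane-bound Fas ligand does. Weak caspase-8 activation makes a cell more reliant on mitochondrial amplification, so could the antibody be creating the dependence on Bid? Clone 11 is a multivalent IgM that cross-links Fas well, and 1 μg/ml for 12 hours is a generous exposure. More importantly, my question is about anti-Fas-induced death, and every stimulated group gets the same antibody. A difference from the natural ligand would matter for a claim about death in the joint, but it does not change the explanation of this pattern.

The best explanation is that these fibroblasts respond as type II cells, with Bid limiting the passage of the signal from receptor to mitochondria. Fas recruits FADD and activates caspase-8, which cleaves Bid to tBid. This activates Bax and Bak, releasing cytochrome c, and the resulting Apaf-1 apoptosome activates caspase-9. Caspase-3 then frees the nuclease that produces the nucleosomes I measure.

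Extra Bid gives caspase-8 more substrate, so more cells cross the mitochondrial threshold. Since only some cells will be transfected, a doubling across the culture probably understates the effect in those expressing the construct.

The further rise with wortmannin suggests that PI3K, probably through Akt, normally restrains this route. It could do so by limiting Bid cleavage or by favouring the anti-apoptotic Bcl-2 family proteins, and the ELISA does not distinguish between those sites of action.

Loss of most of both increases with the caspase-9 inhibitor fits their convergence on the mitochondrial arm. The remainder could reflect incomplete inhibition or some direct activation of caspase-3 by caspase-8.

My working model is that Bid abundance limits anti-Fas-induced apoptosis through a mitochondrial, caspase-9-dependent pathway that PI3K signalling holds in check.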